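Skimming, I would have said that mTOR inhibitors mimic starvation, since both silence the kinase complex mTORC1. Yet in HeLa cells, starvation draws another complex, AP-5, onto lysosomes, and the drugs drive it off. The drugged kinase stays on the lysosome, possibly blocking anchors that starvation would free.

My other reading was on NMDA receptors, which make dendritic spines shrink. An inhibitor of their GluN2B subunit cuts ion flow but spares shrinkage, so the subunit looks unnecessary. In fact, the inhibited receptor still signals through its tail. Both proteins have lost one activity and remain available for others.

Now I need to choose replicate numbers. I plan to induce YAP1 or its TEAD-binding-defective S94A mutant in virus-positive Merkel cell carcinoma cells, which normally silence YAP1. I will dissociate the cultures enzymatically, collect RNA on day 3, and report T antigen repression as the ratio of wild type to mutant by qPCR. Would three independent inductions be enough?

That depends on the effect size, and mine is measured from another partly disabled protein. Whatever contacts it retains could move the readout, even in the opposite direction. S94A corresponds to the drugged kinase or receptor, with TEAD binding gone and its other interaction domains intact.

The analogy can't give me a direction, but in this cancer the mutant can raise T antigen, for unknown reasons, while wild type roughly halves it. A hypothetical 1.5-fold rise would make twofold repression look threefold, and I would budget too few replicates for the real effect.

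So S94A can't be my baseline. I'll build an inducible GFP line in the same vector and pilot all three lines, induced and uninduced. For each I'll calculate log2(induced/uninduced), then subtract the GFP value from the wild-type and mutant values and test each two-sided. The rise is known mainly from one cell line, so I must measure its size myself. I'll set replicate numbers from the pilot variance, aiming to detect a twofold fall against GFP.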